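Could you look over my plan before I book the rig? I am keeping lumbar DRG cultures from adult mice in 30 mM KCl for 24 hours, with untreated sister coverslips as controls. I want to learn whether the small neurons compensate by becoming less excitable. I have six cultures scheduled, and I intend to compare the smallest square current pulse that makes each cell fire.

A neuron that has lost sodium current can keep a normal step rheobase, probably because a sudden pulse outpaces inactivation. Slow input tends to reveal the loss, so add ramps in every cell. From −60 mV, apply 1 s ramps in 10 pA increments until firing is reliable, stopping at 1 nA. Make ramp rheobase and the fraction responding your primary outcomes. Cells that spike only to steps stay in, censored at 1 nA. Also count spikes during 1 s steps at one through four times step rheobase, since differences may emerge only near the top.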